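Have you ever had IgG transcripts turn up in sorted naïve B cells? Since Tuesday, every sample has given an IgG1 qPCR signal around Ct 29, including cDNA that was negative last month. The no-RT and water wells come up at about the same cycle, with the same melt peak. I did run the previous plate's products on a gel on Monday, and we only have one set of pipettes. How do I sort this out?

This is almost certainly amplicon carryover from Monday's gel. Water and no-RT wells with the same Ct and melt peak mean the template is entering during setup, so the signal says nothing about IgG in your naïve cells. The pipettes are the likeliest source, and they may have contaminated your reagents since.

Discard the opened water, master mix and working primers. Clean the bench, racks and dismantled pipette shafts with fresh 10% household bleach where the manufacturer allows, leave for ten minutes, then rinse well and dry. Ethanol won't destroy the DNA.

Next, run six to eight water wells with fresh reagents, filter tips and borrowed pipettes in another room, alongside a set made with your cleaned pipettes. If only yours amplify, the pipettes still need work. If both do, suspect the primer stocks and reorder. Once the blanks are clean, retest last month's cDNA. If it remains positive, that tube was contaminated, so remake it from RNA. Repeat all the IgG1 runs since Tuesday.

Should the signal persist, move to primers that bind outside the old amplicon. A dUTP/UNG master mix helps prevent a recurrence, but won't remove existing product unless that was made with dUTP.

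Finally, buy one cheap pipette just for loading gels, and never open finished plates where you set up reactions.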